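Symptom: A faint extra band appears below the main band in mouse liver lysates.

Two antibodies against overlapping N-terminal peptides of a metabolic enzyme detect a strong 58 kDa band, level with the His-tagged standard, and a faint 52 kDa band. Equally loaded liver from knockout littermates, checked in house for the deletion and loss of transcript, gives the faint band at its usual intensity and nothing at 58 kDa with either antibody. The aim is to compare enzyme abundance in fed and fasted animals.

Quantify the 58 kDa band and continue with the feeding comparison.

A faint lower band deserves investigation when the main band has been chosen only for its strength, its detection by several antibodies and its alignment with a tagged standard. Overlapping immunogens can produce the same cross-reaction, and tags can retard a standard beyond their added mass, so all of those signs can favor an unrelated protein.

In this case, the strong band disappears in a verified knockout, in the same tissue and with the antibodies you will use. That establishes its identity. The 52 kDa band survives loss of the gene and is probably nonspecific. There is no need to buy another antibody or build an untagged construct.

Run the gel far enough to separate the bands, and use a lysate dilution series to find the linear range. Draw the measurement box around the upper band alone, subtract local background and normalize to total protein. Put fed and fasted samples on each gel, and show the knockout lane in the figure.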